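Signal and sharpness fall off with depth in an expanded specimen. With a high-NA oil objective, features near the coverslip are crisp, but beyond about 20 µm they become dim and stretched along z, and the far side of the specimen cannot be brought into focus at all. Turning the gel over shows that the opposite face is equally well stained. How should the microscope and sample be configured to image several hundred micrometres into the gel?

Switch to a water-immersion objective with a long working distance, ideally a 40x of NA 1.1 to 1.15 with about 600 µm of reach. The expanded gel has essentially the refractive index of water, 1.33, against 1.52 for oil, so spherical aberration increasingly dims and stretches the image with depth. The unreachable far side reflects the oil lens's working distance, typically only 100 to 200 µm. Check the specification, since many 60x water lenses reach only about 300 µm.

Mount the fully expanded gel directly on a poly-L-lysine-coated No. 1.5H coverslip or dish, specimen side towards the objective. Wick away water first so that it adheres, and avoid any agarose or blank gel underneath, which wastes working distance. Add a few drops of water once it has stuck, cover the chamber and let it settle for 15 to 20 minutes. Avoid PBS and ordinary mountants, which shrink the gel.

Set the correction collar to the coverslip thickness, then adjust it on a small bright feature at mid-depth until the signal peaks and the blur is symmetrical above and below focus. On a confocal, start with a pinhole of one Airy unit, pixels of about 100 nm and z steps of 0.3 to 0.4 µm. For long acquisitions, use an immersion fluid with the index of water, because a water droplet will evaporate.

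Compare small puncta in xz views at the top and bottom of a test stack. Their axial widths should be similar, and any mild dimming can then be offset by ramping laser power, provided you are not comparing intensities. If the middle alone stays dim, image a cut cross-section, since two bright faces do not exclude poor antibody penetration.

For greater depth, use a water-dipping objective on an upright stand, typically 20x to 25x at NA 1.0 with 2 mm of reach, or a light-sheet microscope for large volumes. If only oil and air lenses are available, take overviews with a 10x or 20x air objective, then slice the gel and place the region of interest against the glass.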